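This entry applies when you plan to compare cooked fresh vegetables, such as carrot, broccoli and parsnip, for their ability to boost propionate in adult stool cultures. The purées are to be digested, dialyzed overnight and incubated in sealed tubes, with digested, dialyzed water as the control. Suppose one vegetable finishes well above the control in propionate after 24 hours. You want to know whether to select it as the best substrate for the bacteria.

A high finish does not establish a large gain. The final reading equals what was there initially, plus what was made, minus what was used. Subtracting the control's final reading leaves any initial difference in the answer.

With concentrated powder digests and infant stool, cultures often start at different acid levels even after extensive dialysis. Those acids probably enter with the digests. Fresh vegetables and adult stool deserve the same check, which costs little.

1. Look for samples taken immediately after inoculation from every tube, including the controls. If there are none, report final concentrations only and set up a new run before ranking production.

2. In that run, sample each tube as soon as it is inoculated and mixed, then again at 24 hours. One vegetable's baseline cannot stand in for another's.

3. Preserve samples promptly, for example by centrifuging 1 mL at 13,000 × g for 5 minutes at 4 °C and holding the supernatant at −80 °C.

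4. Start with this correction: work out ΔC = C(24 h) − C(0) for each tube, then ΔC(vegetable) − ΔC(control). Treat each acid separately. If a vegetable were to finish 6 mM above the control after starting 4 mM above it, its extra gain would be just 2 mM.

5. To size and trace an initial difference, assay a few vegetables and the control in triplicate as uninoculated digest in medium, just after inoculation, after 30 minutes and at the end. Anything present before inoculation did not come from the stool organisms. An increase within 30 minutes means the baseline draw cannot wait.

6. List the baselines next to the corrected values, and label the latter as net change, since they do not count propionate that was made and then consumed.

Keep plain endpoint subtraction if the measured initial differences are too small to matter to your comparison. Otherwise, select the vegetable with the greatest propionate gain over the control's gain.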